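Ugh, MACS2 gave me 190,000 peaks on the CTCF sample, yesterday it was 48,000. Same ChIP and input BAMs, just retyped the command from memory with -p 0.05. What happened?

The -p 0.05 is almost certainly the cause. MACS2 defaults to -q 0.05, which controls the false discovery rate, whereas -p uses an uncorrected p-value and lets through a huge number of weak background bumps. Yesterday's 48,000 is a normal count for CTCF.

Rerun with -q 0.05 under a new output name, and remove -p entirely, since it overrides the q-value cutoff. If yesterday's output survives, the header of its _peaks.xls file records the command line, so you can copy it exactly.

If the count doesn't return to 48,000, check the other things that are easy to change when retyping:

- Make sure the input is still supplied with -c, because MACS2 runs happily without it.
- Use the same -f setting, since BAMPE uses real fragment lengths for paired reads while BAM estimates them.
- Check that -g matches your species, as the default is human.
- Match --keep-dup and --call-summits, since keeping duplicates can add peaks and calling summits gives multiple rows per peak.

If you overwrote yesterday's files, try history | grep macs2 or your cluster job log. You may also have used -q 0.01, which would explain a rerun that comes out somewhat higher. Once the count matches, save the command in a script beside the results.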